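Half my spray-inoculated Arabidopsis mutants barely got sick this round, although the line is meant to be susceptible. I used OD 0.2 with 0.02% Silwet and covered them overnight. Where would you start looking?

I'd start with uneven spray coverage or humidity, assuming this is Pst DC3000 on plants from one batch. OD 0.2 with 0.02% Silwet is standard, but spraying depends on bacteria getting through stomata. Before moving anything, note where the healthy plants sit. Clustering by tray, edge or spray order suggests technique, while scattered escapes among sick neighbours make the seed more suspect.

1. Humidity may have varied. A poorly seated lid or a nearby vent can suppress disease across part of a tray. Water a few hours beforehand, mist inside the dome and seal it for 24 hours, then leave it slightly ajar until sampling.
2. Coverage may have been patchy. Add Silwet just before use, swirl regularly and spray both leaf surfaces until evenly wet. Inoculate two to four hours after lights on, when stomata are open.
3. The seed may be mixed or segregating. Genotype about six sick and six healthy plants now, especially if this is a new batch. If genotype tracks symptoms, rebulk from a confirmed homozygote.
4. Some plants may have been more resistant because of age or stress. Look for bolting, dry pots, thrips and fungus gnats, and use uniform plants aged four to five weeks.

If even the sick half looked milder than usual, suspect weak inoculum as well. Restreak from the freezer, use a fresh overnight culture and plate dilutions, expecting roughly 10^8 CFU/ml.

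Next time, randomise mutants among wild type and a known susceptible control. Count bacteria in surface-sterilised leaves a few hours after spraying and on day three, since symptoms can mislead. Also syringe-infiltrate a few siblings at OD 0.0002. Uniform susceptibility after infiltration points to delivery or entry, although mutants defective mainly in stomatal defence may then resemble wild type.

If spraying stays erratic, dip the rosettes in the same suspension for a few seconds, with mesh holding the soil in. It gives more even coverage and still tests natural entry.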